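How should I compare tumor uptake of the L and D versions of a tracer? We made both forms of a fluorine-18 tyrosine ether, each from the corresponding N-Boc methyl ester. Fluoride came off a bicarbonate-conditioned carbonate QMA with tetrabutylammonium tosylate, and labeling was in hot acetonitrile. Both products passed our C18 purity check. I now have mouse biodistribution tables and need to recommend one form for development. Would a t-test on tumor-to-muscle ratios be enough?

**Best answer:** Hold off on the statistics, because both groups may have received almost the same mixture. Boc methyl esters racemize nearly completely in this kind of labeling, and tosylate is hardly better than hydroxide. It carries base off the cartridge, more so after bicarbonate than after plain water. You could wrongly conclude that configuration makes no difference.

Here is what I would do.

1. Find out what your route produces. Resolve a racemic standard on chiral HPLC, then run both precursors and both products. From the areas, enantiomeric excess (ee) is 100 × (S − R)/(S + R), with negative values meaning excess R. Should the esters overlap, heat them in 6 M HCl for 10 minutes at 120 °C, neutralize, and separate the amino acids on teicoplanin. Include a hydrolysis control of known ee.
2. If much ee is lost, remake both precursors as N-trityl tert-butyl esters. **This is the change that counts.** They can give essentially one enantiomer even with hydroxide. Keeping Boc and changing to tert-butyl helps considerably, but still leaves enough of the opposite form to blur your comparison.
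3. Give the 46 mg cartridge 2 mL of water and no bicarbonate. To explore other treatments, run 4 mg of the tosylate salt in 0.5 mL of water through nonradioactive spares and compare inlet and outlet pH. A nonbasic counterion also needs a yield check.
4. Load the fluoride, wash with 0.5 mL of anhydrous methanol, and release it with 4 mg of the salt in 0.5 mL of methanol.
5. Dry under argon and reduced pressure at 60 °C for 5 minutes. Add precursor in 0.5 mL of anhydrous acetonitrile and try 85 °C for 5 minutes.
6. Deprotect, confirm ee again, and only then repeat the biodistribution.

Don't skip that confirmation. The precursor ranking is not firmly established across compounds, and aqueous pH only hints at basicity in acetonitrile.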